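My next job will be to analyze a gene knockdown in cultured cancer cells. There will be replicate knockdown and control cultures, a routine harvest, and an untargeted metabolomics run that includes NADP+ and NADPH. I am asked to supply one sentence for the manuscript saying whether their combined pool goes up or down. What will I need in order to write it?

I will need more than this run. An untargeted workflow can get that very direction wrong, with replicates and matched controls in place. One case shows it, so I cannot say how often it happens, and the cause is unsettled.

Reinjecting extracts would preserve any changes from harvest or extraction, so I will ask for fresh cultures, five per group. I will wash them twice in PBS, omit trypsin, and quench on dry ice with acidified 2:2:1 acetonitrile:methanol:water, carrying 15N5-ADP as my internal standard. I must reach pH 8 promptly to save the NADPH, using 3 volumes of 2 M ammonium bicarbonate to 22 of extract. Then I will freeze-thaw and sonicate three times and centrifuge, keeping the extracts on ice.

Calibrated, targeted LC-MS will give me each form, and I will compare the assays after normalizing to cell number. If they agree, I have my sentence. If they clash, I will test recovery with both forms spiked into both groups at extraction. I will then write up the targeted direction and the discrepancy, unless unequal recovery could explain that direction, in which case I will claim neither.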